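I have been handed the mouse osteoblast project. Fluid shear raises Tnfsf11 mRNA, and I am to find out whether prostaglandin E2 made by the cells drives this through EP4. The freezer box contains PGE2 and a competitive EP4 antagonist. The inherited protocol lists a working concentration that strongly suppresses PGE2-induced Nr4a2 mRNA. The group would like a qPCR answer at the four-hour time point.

The usual move would be to shear the cells with the listed concentration and call an unchanged Tnfsf11 response EP4 independent, but that concentration has only been shown to suppress Nr4a2. If Tnfsf11 saturates at far less PGE2, I could cut Nr4a2 tenfold and see no change in my gene, even if EP4 were essential. I don't know their relative sensitivities, so I will measure them.

First I need both transcripts across a PGE2 dilution series at four hours, going low enough that Tnfsf11 stops responding.

Then I can size the problem. Finding the inhibited Nr4a2 level on its own curve gives me the PGE2 equivalent that escapes blockade, and the Tnfsf11 curve tells me what that remainder would do. For a starting dose, I'll use effective ligand = L/(1 + B/K), with L for PGE2, B for antagonist and K for its dissociation constant. I want that value at the foot of the Tnfsf11 curve.

Most of my effort belongs in the antagonist titration. I'll challenge with enough PGE2 to induce Tnfsf11 fully and cover what sheared cells plausibly encounter, then look for a nontoxic dose that restores nearly basal Tnfsf11. If none does, I can't interpret a negative, particularly as PGE2 has other receptors.

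The main run needs six conditions: static vehicle, shear and PGE2, each with and without antagonist.

As a cross-check, I'll knock down the relevant prostaglandin synthase, since the mediator is a lipid, and assay PGE2 in cells and medium. Partial depletion might still leave my gene saturated. If only knockdown works, I must weigh incomplete blockade, action elsewhere, including inside the cell, and off-target effects.

I'll claim EP4 independence under these conditions only if shear still induces Tnfsf11 while added PGE2 cannot. Without that control, I'll tell the group that sufficient blockade is unproven and EP4 remains possible.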